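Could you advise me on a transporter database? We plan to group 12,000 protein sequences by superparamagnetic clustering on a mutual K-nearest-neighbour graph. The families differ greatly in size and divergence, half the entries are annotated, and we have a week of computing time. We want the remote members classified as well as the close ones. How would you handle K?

You're asking one number to serve both crowded and sparse groups. A setting generous enough for the sparse ones can spoil what a stricter one gets right in the crowded ones. A large K gives your well-defined families additional links, probably weakening their separation, and you might mistake the resulting errors for bad remote matches. On limited evidence, already clustered proteins can account for most of the increase, with the new arrivals mainly correct.

I'd therefore work upwards. Run the temperature scan at K=2 and fix the membership of each leaf, a cluster that melts without splitting further. Keep its member with the smallest summed distance to the rest, and cluster those representatives with everything unassigned at K=6. Repeat at 20, 64 and all neighbours, never overwriting an earlier assignment. Use your annotations to compare coverage and error with fixed-K runs, and stop once the additions are too inaccurate.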